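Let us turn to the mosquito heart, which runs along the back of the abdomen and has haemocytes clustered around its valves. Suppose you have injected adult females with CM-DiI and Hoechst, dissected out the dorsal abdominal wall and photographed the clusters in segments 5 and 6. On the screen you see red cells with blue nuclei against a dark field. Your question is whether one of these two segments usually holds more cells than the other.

Before counting, ask what lies next to your field of view. If it were the flight muscles, you would have reason to stop. When dissection ruptures those fibres, they take in CM-DiI and shine brightly enough to hide haemocytes. That is why, for the thorax or the first abdominal segment, we keep the mosquito whole and look through its back.

But we are in segments 5 and 6, well down the abdomen. There is no flight muscle beside these clusters, and the dark field fits with that. The ordinary dissection is a sound choice, and these photographs will do.

So draw equivalent boundaries around the valves in both segments, and count each red cell that has a nucleus. For every female, subtract the segment 6 count from the segment 5 count. Keep those values paired, because a female rich in haemocytes may have more at both sites. Then report the average difference with its confidence interval, taking the number of females as your sample size.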